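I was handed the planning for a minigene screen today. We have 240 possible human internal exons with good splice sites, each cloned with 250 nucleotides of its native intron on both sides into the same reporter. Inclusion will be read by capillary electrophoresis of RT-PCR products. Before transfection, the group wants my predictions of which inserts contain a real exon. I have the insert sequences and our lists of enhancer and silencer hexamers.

Every insert brings its own intronic background. Equal motif densities could therefore mean different things, since true exons tend to differ from their flanks and pseudo-exons blend in, particularly for silencers.

I will trim 3 bases off both candidate ends and pool 100 native bases per side, beyond the 20 preceding and 6 following it. With De and Di as their respective motif-covered fractions, each list gets (De − Di) / max(De, Di), or zero without matches. I want enhancers positive and silencers negative. Reporter performance is unproven, so I will check against measured inclusion.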